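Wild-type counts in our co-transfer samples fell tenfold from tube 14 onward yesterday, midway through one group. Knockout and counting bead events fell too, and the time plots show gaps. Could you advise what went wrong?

Most likely the cytometer developed a partial clog at tube 14. Beads falling with both populations, plus gaps in the time plots, points to interrupted flow. The next candidate is air, from a tube running dry or low sheath.

Check the tanks, purge the sheath filter and prime, then run beads alone. If flow is now steady, it was probably air or a dislodged clump. Otherwise, run cleaning solution and then water for ten minutes each, and have the sample probe and seal checked if gaps persist.

Filter any leftovers through 40 micron mesh and rerun them, including tube 13 for comparison. Failing that, gate on stable stretches of time. Knockout to wild-type ratios should be usable with enough events, but treat absolute counts cautiously below about 1,000 beads.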